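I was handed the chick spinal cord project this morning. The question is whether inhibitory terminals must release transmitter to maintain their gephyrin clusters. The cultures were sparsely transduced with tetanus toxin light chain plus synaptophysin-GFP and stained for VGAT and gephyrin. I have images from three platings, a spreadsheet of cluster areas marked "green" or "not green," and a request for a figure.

What does "not green" actually tell me? Seeing GFP takes many molecules, whereas a little protease can keep cleaving VAMP2. Many unmarked terminals could be silent, however strictly I threshold, and that would pull my two columns together.

I need controls that never met the toxin. I'll infect sister coverslips on one day with either this virus or a matched reporter-only version, equally sparsely. In both, I'll measure gephyrin opposite clearly green, VGAT-positive terminals, on cells without GFP of their own. Choosing green in both groups also matches whichever neurons the virus favors. Coverslip will be my unit and plating my block.

The evidence for unseen silencing comes from one culture system and is qualitative, so I should check ours. I'll need an antibody to uncleaved VAMP2 that works in chick, then I can compare unmarked terminals with those in toxin-free cultures. I'll also confirm the block with FM dye and compare network activity, since separate dishes can differ. Meanwhile, I'd call a null from this spreadsheet inconclusive.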